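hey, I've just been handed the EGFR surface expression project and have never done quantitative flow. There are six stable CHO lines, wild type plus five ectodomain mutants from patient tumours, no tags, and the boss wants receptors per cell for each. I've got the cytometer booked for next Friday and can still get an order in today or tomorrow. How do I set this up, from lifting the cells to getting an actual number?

I'd use saturating antibody staining with calibration beads. Today, order Quantum Simply Cellular beads matching your antibody's host species, a viability dye and two PE anti-EGFR clones with different epitopes. Check these against your mutations, since lost binding mimics low expression.

- Lift with Accutase, as trypsin can clip EGFR. Include untransfected CHO for background.
- Titrate before Friday if possible, otherwise run 1 to 30 µg/mL that day.
- Stain 200,000 cells in PBS/1% BSA for 45 minutes on ice to prevent internalisation, then wash twice.
- Stain beads with each clone and acquire at identical fluorescence settings, collecting 10,000 live singlets per line.
- Convert medians using the bead curve and subtract background.

Report antibody binding capacity, since each IgG can bind two receptors, and repeat on three days. If the clones disagree for one mutant, suspect its epitope.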